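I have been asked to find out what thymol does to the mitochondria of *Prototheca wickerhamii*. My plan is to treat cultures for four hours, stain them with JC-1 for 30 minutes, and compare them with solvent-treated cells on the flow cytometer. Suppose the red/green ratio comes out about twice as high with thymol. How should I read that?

My first impulse would be to write "hyperpolarization", or more cautiously "consistent with hyperpolarization". Both say too much. In this alga, the uncoupler CCCP, which should dissipate the potential, can itself push the ratio markedly upward. That is known from one strain and one staining protocol, and nobody knows why. My cultures may behave differently, so I cannot assume a response either way.

I therefore need vehicle and CCCP tubes in every run. Before starting on thymol, I will try CCCP at 5, 20 and 50 µM, include dye-free samples, and look at red and green separately. I also need to check that thymol-treated cells are intact and that the treatment adds no fluorescence of its own.

If those checks pass and CCCP clearly lowers the ratio in the same run, I can call the doubling hyperpolarization. If CCCP raises it or leaves it flat, I must not flip the scale, since the dye may not be reporting potential at all. In that case I will report both results and claim at most a possible mitochondrial perturbation of unknown direction.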